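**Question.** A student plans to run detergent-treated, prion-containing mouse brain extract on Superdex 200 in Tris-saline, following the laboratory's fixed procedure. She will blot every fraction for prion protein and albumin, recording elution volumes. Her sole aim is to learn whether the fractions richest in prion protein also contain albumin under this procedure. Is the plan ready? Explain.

**Model answer.** Aggregates entering detergent-free buffer may be detained by the matrix and leave misleadingly late. Prions can thus accompany albumin, probably released by micelles, which can also dominate scattering. Laboratories' results differ, and particles are mostly large in late disease but can be small earlier or after amplification, so any size claim must be checked by sedimentation.

The error arises, however, only when position is converted into mass. This student asks which proteins share a tube. If adsorption brings them together, they are still together, and her blots will answer correctly. She should run the plan unchanged and report the overlap by elution volume.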